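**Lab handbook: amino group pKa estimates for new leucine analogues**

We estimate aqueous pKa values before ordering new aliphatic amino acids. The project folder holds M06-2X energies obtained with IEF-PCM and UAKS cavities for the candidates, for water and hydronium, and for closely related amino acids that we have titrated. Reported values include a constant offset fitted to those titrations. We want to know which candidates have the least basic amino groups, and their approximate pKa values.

IEF-PCM's tendency to run high with UAKS cavities matters when absolute pKa values are reported without fitting. That is when D-PCM with escaped-charge compensation is worth using. Here the fitted offset absorbs the shared bias, so continue with IEF-PCM.

1. Confirm that candidates and reference compounds share the same functional, basis and cavity settings. An offset only transfers between calculations done alike.
2. Add thermal corrections and find ΔG for proton transfer to water, in kcal/mol at 298 K with all species at 1 M. Calculate raw pKa = ΔG/1.364 − 1.74. The last term accounts for the concentration of water.
3. Average the calculated minus measured values for the reference amino groups. Leave carboxyl groups out, because their bias may differ.
4. Subtract that average from each candidate's value and rank the results. There is no need to rerun the energies, since calibrated IEF-PCM can match or beat compensated D-PCM.
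5. Predict each reference with it left out of the fit. An offset cannot remove scatter, so use these residuals to judge which differences are meaningful.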